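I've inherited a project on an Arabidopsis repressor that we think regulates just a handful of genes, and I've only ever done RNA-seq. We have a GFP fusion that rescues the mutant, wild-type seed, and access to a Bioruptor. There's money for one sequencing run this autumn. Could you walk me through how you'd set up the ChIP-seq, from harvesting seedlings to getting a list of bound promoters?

I'd run anti-GFP ChIP on three biological replicates each of the fusion and wild type, plus inputs. With few targets, wild type is essential for exposing false peaks.

1. Harvest 2 g of seedlings per replicate when the GFP is clearly nuclear, typically at 10 days.
2. Vacuum-infiltrate with 1% formaldehyde for 10 to 15 minutes, quench with 125 mM glycine, rinse, blot and freeze.
3. Grind in liquid nitrogen, filter through Miracloth and isolate nuclei using sucrose and Triton buffers with protease inhibitors.
4. Sonicate to 200 to 500 bp, testing 10, 20 and 30 cycles (30 seconds on, 30 off) and checking decrosslinked DNA.
5. Save 5% as input, dilute SDS to 0.1%, and incubate overnight with ChIP-grade anti-GFP and magnetic beads.
6. Wash, decrosslink overnight at 65°C, digest with RNase and proteinase K, and purify.
7. Make low-input libraries and sequence 20 million read pairs each.
8. Align with Bowtie2, remove duplicates and organellar reads, and run MACS2 against input (genome size 1.2e8).
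9. Keep reproducible peaks absent from wild type, assign promoters with ChIPseeker, and compare with genes upregulated in the mutant.

Before spending the run, do a pilot with qPCR on suspected targets and two negative regions. Aim for fivefold enrichment over wild type. If it's weak, add DSG crosslinking before formaldehyde, since repressors often bind through partners.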